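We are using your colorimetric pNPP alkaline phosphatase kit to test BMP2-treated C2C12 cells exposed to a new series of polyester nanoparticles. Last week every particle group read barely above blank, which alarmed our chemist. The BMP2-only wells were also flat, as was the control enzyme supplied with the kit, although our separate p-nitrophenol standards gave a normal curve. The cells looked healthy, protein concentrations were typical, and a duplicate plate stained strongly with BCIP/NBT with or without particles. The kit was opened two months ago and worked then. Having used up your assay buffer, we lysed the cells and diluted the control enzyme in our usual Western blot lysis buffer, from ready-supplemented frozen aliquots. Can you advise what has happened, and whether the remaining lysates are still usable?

Your Western lysis buffer almost certainly contains phosphatase inhibitors. Orthovanadate strongly inhibits alkaline phosphatase, and any EDTA strips its essential zinc and magnesium. This explains the flat control enzyme, while the BCIP/NBT staining shows that your cells differentiated, with or without particles.

To confirm, dilute fresh control enzyme in Tris buffer with and without your lysis buffer. Activity only in plain Tris proves inhibition. If both fail, replace the substrate and retest.

Keep the lysates for Westerns. Desalting and adding magnesium and zinc may recover some activity, but not reliably enough to compare groups.

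For the repeat, rinse cells with saline and lyse in replacement assay buffer or 50 mM Tris, pH 7.5, with 0.1% Triton X-100 and 1 mM magnesium chloride. Avoid phosphate, and use only EDTA-free protease inhibitors.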